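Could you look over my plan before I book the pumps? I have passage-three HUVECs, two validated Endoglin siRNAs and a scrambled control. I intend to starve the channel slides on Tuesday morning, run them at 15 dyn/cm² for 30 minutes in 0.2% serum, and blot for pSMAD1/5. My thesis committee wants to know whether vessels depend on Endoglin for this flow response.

Drop the starvation and run your main slides, including static ones, in complete medium with 20% serum. Collect at both 30 minutes and 24 hours, comparing each siRNA with scrambled at each time. Your planned medium contains so little BMP9/10 that Endoglin's help in capturing ligand will look indispensable. With plentiful serum, expect no detectable early deficit and a higher pSMAD1/5 signal in knockdowns the next day. Keep Tuesday's version as a side comparison. Tell your committee Endoglin is required only if the deficit survives in 20% serum, and note that vessels remain untested.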